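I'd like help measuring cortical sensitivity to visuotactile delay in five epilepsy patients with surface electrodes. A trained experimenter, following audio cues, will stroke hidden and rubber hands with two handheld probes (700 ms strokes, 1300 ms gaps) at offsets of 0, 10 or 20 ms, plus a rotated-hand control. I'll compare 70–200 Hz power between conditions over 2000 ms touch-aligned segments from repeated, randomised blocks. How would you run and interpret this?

Your delays have to pass through the experimenter's hands, so I'd start there. Even with practice, the mismatch between two probe contacts will vary by roughly tens of milliseconds. Tips also bend and drag differently on rubber and skin, adding systematic bias. That would hardly matter against a 500 ms delay, but it matches or exceeds your 10 ms steps, which a person cannot reliably produce from cues.

Even perfect delivery would leave all three offsets well inside the illusion's tolerance of roughly 200 to 300 ms. At 20 ms, your strokes still overlap by about 97%, so all should feel synchronous.

The cues and probes can also contribute signals. Audible cues drive auditory high gamma and predict touch, while conductive probes can cause contact artefacts on skin. Experimenter-only earphones and insulating tips should make both minor.

As planned, I'd expect no reliable difference among offsets, and that would not show cortical insensitivity to delay. The rotated-hand contrast could still work, but it tests posture. I'd use 0, 150, 300 and 600 ms, plus 1000 ms for fully alternating strokes, keeping the rotated hand synchronous. Record both probes' contacts with sensors on the recording clock, align to real-hand touch, and model 70–200 Hz power against measured delay within each patient, alongside ownership ratings. Examine the time course as well as the 2000 ms mean, and add touch-only and vision-only blocks to distinguish integration from a shifted visual response. If 10 to 20 ms is your real interest, you need motorised probes with verified contact timing.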